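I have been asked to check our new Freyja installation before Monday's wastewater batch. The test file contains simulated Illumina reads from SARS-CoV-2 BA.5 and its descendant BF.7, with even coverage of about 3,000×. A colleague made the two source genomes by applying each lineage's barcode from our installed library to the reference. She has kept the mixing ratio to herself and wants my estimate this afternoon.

I will run the ordinary barcode fit with the installed library. With relatives this close, I would hesitate over real sewage, where circulating genomes carry extra mutations, sometimes a neighbor's, that shift abundance between lineages at any depth. That calls for fitting haplotypes from the full tree before summing by lineage. Here, though, both genomes were built from the barcodes themselves, so there is no mismatch to correct. I will send her the two proportions with bootstrap intervals, and we can check them against her ratio.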